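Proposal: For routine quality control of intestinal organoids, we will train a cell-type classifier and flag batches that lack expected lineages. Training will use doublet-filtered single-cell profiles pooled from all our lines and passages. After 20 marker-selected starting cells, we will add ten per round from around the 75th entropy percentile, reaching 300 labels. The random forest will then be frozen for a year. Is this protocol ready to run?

Review: One might fear that the training material is unrepresentative, but it includes every line and passage that you use.

I am less comfortable with a rule that always asks about somewhat doubtful cases and never about the most doubtful. Unusual categories and fine distinctions probably concentrate at that far end. A blind sample reaches it occasionally and covers everything else as well, whereas a fixed band below it does neither. This explanation is plausible but has not been tested.

For organoids, the neglected cases could be tuft cells or scarce enteroendocrine cells. A classifier that overlooks them would flag sound batches as incomplete, and one that confuses them with other cells could pass deficient batches. Freezing it would preserve those errors for a year.

The protocol needs one change. With doublets filtered out, choosing cells around the 75th percentile yields lower accuracy than random choice, so it offers no margin of safety. Replace that line with: "Compute entropy for every unlabeled cell, label the ten highest, and retrain." Leave artifact control to the existing filter and to inspection of individual candidates. Keep the starting set and budget, and tally labels by lineage before freezing the model, since a missing type that resembles a known one may never register as uncertain.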